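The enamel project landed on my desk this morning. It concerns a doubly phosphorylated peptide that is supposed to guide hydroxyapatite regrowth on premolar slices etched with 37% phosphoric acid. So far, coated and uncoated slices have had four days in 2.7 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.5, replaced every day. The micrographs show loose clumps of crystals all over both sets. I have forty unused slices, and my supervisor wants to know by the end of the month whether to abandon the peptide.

What bothers me is how much grew without any peptide. This buffer is heavily supersaturated, and I suspect that it drops mineral onto whatever sits in it. If so, a good template would give the same pictures as a useless one, fluoride or no fluoride. I cannot recommend abandoning anything until it has had about six days in a gentler medium.

I will make artificial saliva the main condition and copy its full composition into this notebook. A few slices can go into the inherited buffer for comparison.

Tomorrow's check costs no enamel. Both media will stand at 37 °C for 24 hours while I watch for sediment and measure extinction at 405 nm, closely during the first hour. An increase would suggest bulk precipitation. A decline afterward could be crystallization, so a low final reading will not reassure me. If my intended medium precipitates, I will cut its calcium, phosphate or pH and test it afresh. Simply halving a recipe may not stop it.

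A small pilot comes next, using uncoated slices and slices with unphosphorylated peptide. I am looking for a medium in which neither gains much.

The main run will include those controls and the real coating, with fresh medium every day and harvests on days three and six. However quickly mineral forms in a cuvette, the surface needs days.

I will fracture slices to see whether aligned crystals continue from the old enamel into the new layer. Finding hydroxyapatite peaks would not distinguish that from the present clumps. Then I will nanoindent treated, etched and sound specimens and calculate recovery as (treated − etched)/(sound − etched).

Clumps in every group will mean revisiting the medium. A thin ordered layer unique to the coating will mean waiting longer. If the controls stay clean and the coating still does nothing, I will have a credible negative. My precipitation explanation remains an inference, and success in saliva would not prove it, since the media differ in several ways.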